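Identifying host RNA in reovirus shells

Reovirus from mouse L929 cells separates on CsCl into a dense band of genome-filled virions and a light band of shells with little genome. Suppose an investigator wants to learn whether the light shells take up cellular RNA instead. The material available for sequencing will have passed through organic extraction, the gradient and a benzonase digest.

The natural first move is to map the reads and call the commonest host species cargo. There will be plenty, since in several strains' light bands they can reach roughly a quarter of the library or more. Yet the equivalent fraction from uninfected cells gives host reads too, and it contains nothing a virus could have packaged.

The proper reference is thus a parallel, identical purification. Use 2 × 10^8 cells each for infected and uninfected preparations, taking 250 µL of the uninfected gradient at band level. Analyse genes above 1 count per million (CPM) in at least two samples with edgeR. Accept those enriched eightfold or more, with adjusted p < 0.01 and mean light-band log2 CPM above 0.5. Confirm them by equal-volume RT-qPCR, and check for simple induction by sequencing total RNA from both cultures at harvest.

Because this compares proportions, nonselective uptake can go unnoticed. Even so, work forward from the enriched set, and reserve any claim of trapped ribosomes for direct evidence of enclosure.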